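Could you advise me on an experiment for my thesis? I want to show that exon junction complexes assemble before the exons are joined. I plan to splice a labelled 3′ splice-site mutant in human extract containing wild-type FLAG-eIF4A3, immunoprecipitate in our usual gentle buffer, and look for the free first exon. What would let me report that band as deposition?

Add 1% Empigen BB to binding and all washes, and leave out UV. Gentle buffer lets eIF4A3 recover stalled RNA without a deposition site. Empigen removes that signal, while deposited complexes survive. Include a matching 15-nucleotide first exon, which lacks the site.

If only the full exon survives, you can safely write, "Stable, site-dependent deposition precedes ligation." You may describe any detergent-sensitive signal as probably mediated by spliceosomal proteins, but "eIF4A3 never touches that RNA" would go too far. Base your deposition claim on the Empigen lanes.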